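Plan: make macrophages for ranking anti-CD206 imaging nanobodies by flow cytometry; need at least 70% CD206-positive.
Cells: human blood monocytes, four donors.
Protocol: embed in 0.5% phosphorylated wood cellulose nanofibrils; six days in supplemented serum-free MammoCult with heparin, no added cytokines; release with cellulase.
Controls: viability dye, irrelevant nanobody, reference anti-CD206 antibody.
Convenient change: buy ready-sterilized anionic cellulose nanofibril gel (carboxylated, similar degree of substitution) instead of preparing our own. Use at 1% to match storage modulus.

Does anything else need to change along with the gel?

Nothing in this medium is supplied to turn monocytes into CD206-positive macrophages. There is no serum, M-CSF or IL-4, and MammoCult is formulated for mammary cells. If the existing protocol reaches 70%, the gel is therefore a likely source of the cue, and the substitution changes the component doing that work.

A high CD206 fraction in the phosphorylated gel could come from stiffness and three-dimensional confinement, in which case matching the modulus might preserve it. But the same result could come from the phosphate groups, through the calcium and proteins they bind or through direct contact with cells, or from trace microbial material in a homemade preparation. A similar degree of substitution does not make carboxylate equivalent to phosphate, and matching the modulus doubles the solids. Nothing stated separates these explanations, so there is a real risk that the purchased gel gives poorly differentiated or dying monocytes.

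If the nanobodies then barely stained, the reference antibody would show that the target was missing, and the viability dye would identify cell death. The irrelevant nanobody likewise covers nonspecific sticking. These controls protect against a false ranking, but only after six days and the donor cells have been spent. Low yield could also come from incomplete release, because there is twice as much cellulose and carboxylation can slow cellulase. Donor variation is a smaller concern with four donors and comparisons made within each.

Since the aim is to obtain cells carrying CD206, there is no reason to depend on the material to induce it or to investigate how it does so. Buy the gel, but add M-CSF at about 50 ng/mL throughout, replenished on day three, and IL-4 at 20 ng/mL for the last two or three days. Take one donor through release and reference staining before committing the others. If viable cells come out readily and at least 70% are positive, proceed. If either condition fails, drop the gel and grow the cells with the same cytokines on plastic in standard macrophage medium, detaching them with cold EDTA.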